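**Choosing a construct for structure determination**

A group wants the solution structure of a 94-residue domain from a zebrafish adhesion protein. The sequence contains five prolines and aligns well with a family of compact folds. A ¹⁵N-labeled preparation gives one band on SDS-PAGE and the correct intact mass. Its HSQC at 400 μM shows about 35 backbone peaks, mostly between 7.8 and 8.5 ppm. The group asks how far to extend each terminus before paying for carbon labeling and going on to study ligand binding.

Before changing either terminus, record the present construct again at low concentration with CHAPS. Redesign assumes that the chain is unfolded, yet a folded domain that aggregates can give the same spectrum. The linewidths of rigid residues rise roughly with particle mass, so the core disappears while mobile tails and any unfolded molecules remain visible. Gels and routine mass measurements break up noncovalent aggregates and give no warning.

1. Calculate the expected backbone count as residues minus prolines minus one. Here it is 88. Overlap can hide some peaks, but finding only 35 suggests broadening.
2. Dilute a portion to about 20 μM. Signal-to-noise is proportional to concentration times the square root of the scan number, so fully offsetting this dilution would take 400 times as many scans. Acquire as long as is practical and examine low contours.
3. Add CHAPS, a mild zwitterionic detergent, in increments to about 10 mM at fixed pH and temperature. Both concentrations are starting points, and the two treatments should be tried together before either is abandoned.
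4. Tally dispersed and total peaks each time. Select the gentlest condition that brings the total near 88.
5. If many dispersed peaks emerge, keep the construct, which is probably folded. Strong central peaks may reflect remaining aggregates, so check particle size by light scattering or gel filtration. Verify any disulfide pairing separately.
6. If an almost complete set of sharp peaks remains clustered, examine boundaries, cofactors and disulfides.

Support for this procedure is limited, and it is unknown how often it succeeds. The counts will show whether it helps this sample.

For the later ligand work, remember that CHAPS may interfere with binding. Add a slight excess of unlabeled domain to the ¹⁵N-labeled protein ligand without detergent, and follow intensity losses as well as shifts. Because aggregates can stick nonspecifically, include a nonbinding domain and compare the affinities of constructs containing and lacking the domain under study.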